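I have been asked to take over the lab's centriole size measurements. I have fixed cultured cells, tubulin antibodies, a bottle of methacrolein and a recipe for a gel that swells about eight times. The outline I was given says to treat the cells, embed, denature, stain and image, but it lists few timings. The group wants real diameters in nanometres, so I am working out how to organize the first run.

My instinct is to leave the anchoring going over lunch, as I would with other reagents. With methacrolein, that would spoil the measurement. The gel would still swell, but the centrioles would lag, probably from overfixation. I could lose around 15% of the diameter at 20 minutes and a third after a few hours, with nothing in the gel's size to warn me.

So I need a timer and PBS ready before I start. I will use 0.1% at 37 °C for 7–10 minutes as its own step, pull it off immediately, and wash three times for 5 minutes. Cutting it much shorter gives small rings too.

How will I know it worked? I will average about 20 end-on rings at one position along the barrel and divide by an independent native diameter for my marker. That should reproduce the gel factor. If it doesn't, I will bracket with 3, 7, 10 and 20 minutes before touching denaturation, looking for the closest match.

The basis for this timing is slim and centriole-specific, so I would recalibrate for another target and would not assume it holds in tissue.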